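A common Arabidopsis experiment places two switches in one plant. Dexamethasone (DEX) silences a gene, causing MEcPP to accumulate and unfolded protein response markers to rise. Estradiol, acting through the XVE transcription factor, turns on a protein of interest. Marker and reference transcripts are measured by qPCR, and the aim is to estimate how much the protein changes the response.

Define y = Ct(reference) − Ct(marker), so that fold changes add in log2 units. Let S be the stressed level, L any insertion or leakage effect, T the induced transgene's effect, and E estradiol's own effect.

On DEX, the double-construct line gives y3 = S + L with vehicle and y4 = S + L + E + T with estradiol. The obvious subtraction therefore yields E + T.

We cannot assume E is zero. Estradiol can dampen these markers in plants lacking XVE, even with silencing and MEcPP unchanged. Unstressed controls cannot supply E, because they have no induced response to dampen.

The DEX-treated parent supplies it, giving y1 = S with vehicle and y2 = S + E with estradiol. Hence:

T = (y4 − y3) − (y2 − y1).

Once DEX induction is established, run these four groups first, together and with matched dosing, ahead of unstressed baselines. Test T as the genotype × estradiol interaction in a two-way ANOVA and give its confidence interval. Support for E is narrow and may not extend to other stresses, so estimate it yourself.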